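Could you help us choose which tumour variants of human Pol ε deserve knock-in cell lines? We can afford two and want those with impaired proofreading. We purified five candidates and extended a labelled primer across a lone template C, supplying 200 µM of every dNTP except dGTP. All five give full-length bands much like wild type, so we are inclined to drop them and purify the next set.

Keep all five for now. At template C, even wild-type Pol ε readily inserts A and continues, roughly matching an enzyme with no exonuclease. Your gel could therefore conceal the defects you want. Reports vary between labs, so verify this with your own wild-type and exonuclease-dead controls.

1. Most importantly, rescreen on templates containing a unique A, G or T, leaving out the complementary nucleotide.
2. Keep the remaining dNTPs at 200 µM each. Lowering them is unlikely to rescue the C template and can hide differences on the others.
3. Equalise polymerase activities using complete nucleotide mix, and provide several hundred times more primer-template than enzyme.
4. Collect samples after one, two, three and four minutes at 37 °C.
5. Compute 100 × full-length / (full-length + stalled). Average only if this stays level while products build and primer remains plentiful.

Favour candidates that reproducibly exceed wild type where the controls differ. This ranking will not predict cellular mutation rates, since even the hypermutator V411L need not exceed exonuclease-dead enzyme.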